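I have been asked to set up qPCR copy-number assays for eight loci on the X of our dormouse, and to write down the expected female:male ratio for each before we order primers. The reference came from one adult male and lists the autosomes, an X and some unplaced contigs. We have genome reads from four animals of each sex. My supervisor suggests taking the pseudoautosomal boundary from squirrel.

A borrowed boundary only lets me predict two or one, and I need to allow for zero. That male's Y could be assembled into his X, megabases of it. I'll normalise each animal to its autosomal depth, then plot female/male depth in windows across the loci, keeping zero-coverage sites. Near two means X-specific, and near one means pseudoautosomal or autosomal. Below about 0.3 means candidate Y, which I'll confirm by checking that PCR amplifies only males. True Y can miss that cutoff, so doubtful loci get the PCR too.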